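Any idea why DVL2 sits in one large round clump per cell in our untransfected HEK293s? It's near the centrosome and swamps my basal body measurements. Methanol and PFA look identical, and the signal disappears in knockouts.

The likeliest explanation is that DVL2 is collecting in the adenoviral E1B-55K body. HEK293 cells express E1B-55K from the viral DNA that transformed them, and it typically forms one round aggregate near the centrosome that holds endogenous DVL2 along with AXIN1, APC, tankyrase and p53. Your controls argue that the signal is real DVL2. Not every 293 culture shows a DVL2 clump, though, and position alone doesn't make it an artifact, so check yours.

Co-stain DVL2 with E1B-55K (mouse antibody 2A6, or p53 as a proxy) and a centriole marker such as CEP135, using direct conjugates if hosts clash, then take z-stacks about 0.2 µm apart. That should separate three possibilities:

- If E1B-55K overlaps or encloses the clump, it is very likely the viral body. Two independent E1B-55K siRNAs should disperse it in most cells by 72 hours. Changing cell line is the cleanest fix, but avoid 293T and other derivatives, which also carry E1B.
- If it lacks E1B-55K and surrounds the centrioles, it may be a centrosomal DVL2 condensate. Compare it with pericentrin and PCM1, and score it separately as part of the biology.
- If it lacks E1B-55K but has p62, ubiquitin and a vimentin cage, suspect an ordinary aggresome. Try an early-passage thaw and avoid overgrowth.

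For basal body work, I'd move to hTERT RPE-1. Grow them to near confluence, serum-starve for 24 to 48 hours, and stain ARL13B for cilia and CEP164 or γ-tubulin for the base. Confirm the weaker DVL2 signal there by knockdown. If you need a polarized epithelium, mIMCD-3 is a good alternative, provided your antibody recognizes mouse DVL2.

If your knockouts tie you to HEK293, measure a fixed region about 1 µm across, centered on the basal body marker, and subtract local background. Make a 3D E1B-55K mask and fill its holes, since the protein forms a shell around the core. Exclude cells where your region touches the mask, report the excluded fraction for each condition, and use the knockouts to set your detection floor. Airyscan or SIM will help separate close neighbors. The clump could still reduce the DVL2 available to the basal body, so repeat your key result in RPE-1.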